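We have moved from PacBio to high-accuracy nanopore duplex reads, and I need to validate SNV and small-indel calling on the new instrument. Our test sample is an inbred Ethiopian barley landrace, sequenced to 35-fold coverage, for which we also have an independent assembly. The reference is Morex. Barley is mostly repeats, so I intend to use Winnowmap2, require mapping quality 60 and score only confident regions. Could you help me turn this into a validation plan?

Make minimap2 your starting aligner. Winnowmap2 performs about equally in humans, but expect it to give lower small-variant F1 in a plant that diverges from its reference.

Your largest risk is landrace sequence that Morex lacks. On either instrument, reads from that sequence settle on related repeats and create false variants, even at mapping quality 60. Confident regions limit where you score, but cannot limit where reads came from.

1. Align your assembly to Morex with minimap2's asm5 preset, or asm20 if divergence is high. Take truth variants from one-to-one regions and check them against read k-mers, aiming for over 99% support.
2. Map the reads with each aligner at several depths. Run GATK HaplotypeCaller at ploidy 2, and discard calls with quality by depth below 2, or below 5 for single-base indels.
3. Report precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels, and allele detection from correct genotyping.
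4. Examine the errors. Clustered false SNVs with high recall suggest mismapping. Scattered heterozygous indels that multiply with depth suggest sequencing artifacts. Correct alleles with wrong genotypes indicate dosage uncertainty.
5. Before blaming the instrument, simulate reads from the landrace assembly at about 10-fold and 30-fold coverage, recording their origins. Run the pipeline on all reads, then on only those with over half their bases originating in one-to-one regions. If mismapping is responsible, filtering should restore precision and stop it declining with depth, although recall may drop.
6. If that happens, try a closer reference, stricter masks or a pangenome containing similar landraces. These remedies are unproven here, so benchmark again afterward.

The evidence for the aligner ranking is thin, and a truth set built with minimap2 may favor it. Let your own duplex results settle the choice.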